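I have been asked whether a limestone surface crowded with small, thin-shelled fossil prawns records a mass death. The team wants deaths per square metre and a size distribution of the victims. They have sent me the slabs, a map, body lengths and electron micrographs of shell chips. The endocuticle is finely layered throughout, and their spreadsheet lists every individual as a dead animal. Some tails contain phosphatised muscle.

I must first sort the bodies by whether they contain muscle, because every shed shell in that spreadsheet adds a death that never happened. Thin prawn moults can keep their fine inner laminae, so the micrographs cannot supply even a provisional death count.

I will check that comparable prawns from these beds routinely preserve muscle, then search each body in visible and 365 nm ultraviolet light. Cuticle glows too, so apparently empty bodies need spectra from several spots, compared with local muscle and cuticle.

Anything with muscle is a carcass. A well-exposed body verified to lack the expected muscle is a moult, especially if only its carapace is gone and burial was quiet and quick. The rest stay indeterminate. If muscle proves rare here, emptiness tells me nothing.

The minimum death density is carcasses divided by mapped area. Adding the indeterminate bodies to the numerator gives an upper figure for the preserved remains. Only carcasses enter the size distribution. If moults dominate, the crowding itself is no argument for a mass death.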